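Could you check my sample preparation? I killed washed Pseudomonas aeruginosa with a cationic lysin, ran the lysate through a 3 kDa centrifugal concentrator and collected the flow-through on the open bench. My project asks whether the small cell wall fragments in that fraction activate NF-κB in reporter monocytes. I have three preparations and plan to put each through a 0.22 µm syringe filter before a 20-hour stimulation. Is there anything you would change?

Your samples have already crossed a 3 kDa membrane, whose pores are far smaller than those of a sterilizing filter. Go ahead and filter them.

Filtration is a concern when you want the total activity of lysin-killed bacteria. It can remove the whole response, possibly because the lysin gathers inflammatory material into aggregates too large to pass. That question calls for unfiltered samples checked by plating. In your experiment, any such aggregates stayed in the concentrator, and the small fragments are what you intend to measure.

Use a sterile, low-binding 0.22 µm filter to remove bacteria picked up on the bench. Add 20 µL of filtrate to about 50,000 monocytes in 180 µL, testing several dilutions in triplicate for your 20 hours. Carry buffer and lysin alone through both membranes as controls, include a known agonist, and check monocyte viability.

Divide each sample's signal by the vehicle signal, and report the result as fold activation by the 3 kDa flow-through.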